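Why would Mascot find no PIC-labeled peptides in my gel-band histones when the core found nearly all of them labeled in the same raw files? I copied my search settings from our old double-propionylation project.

You most likely carried over fixed Propionyl (N-term), so Mascot expects +56.026 Da where your peptides carry PIC at +119.037 Da. Search one file with these settings:

- Remove Propionyl (N-term) and add Phenylisocyanate (N-term) as variable, on the peptide rather than the protein terminus. You may need to show the full modification list.
- Keep Arg-C specificity, since propionylated lysines block trypsin.
- Keep lysine propionylation variable alongside your marks, with monomethyl lysine entered as methyl plus propionyl (+70.042 Da).

If that still finds nothing, run an error-tolerant search and compare your settings with the core's parameter file. Update any Skyline or other quantification template too, since it may carry the same old modification.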